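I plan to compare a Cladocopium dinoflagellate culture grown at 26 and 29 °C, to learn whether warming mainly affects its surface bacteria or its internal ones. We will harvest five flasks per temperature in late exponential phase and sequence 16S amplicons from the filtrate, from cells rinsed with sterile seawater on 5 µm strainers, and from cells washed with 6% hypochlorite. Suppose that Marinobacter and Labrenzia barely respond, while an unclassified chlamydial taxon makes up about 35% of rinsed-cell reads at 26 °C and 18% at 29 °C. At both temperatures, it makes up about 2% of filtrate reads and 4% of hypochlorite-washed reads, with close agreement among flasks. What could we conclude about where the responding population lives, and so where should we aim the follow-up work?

My first thought is that a taxon which survives rinsing but largely disappears with bleach lives on the surface. Yet known chlamydiae replicate only inside eukaryotic cells, so I need to ask whether these fractions really report location.

Could these be extracellular infectious particles stuck to the algae? Some could, but they would still have been produced inside a host. Could that host be a contaminating protist retained on the strainer? I can't exclude it, although nothing described suggests one, and Cladocopium is the abundant candidate. Carryover of medium fits poorly, since the taxon is only 2% of filtrate reads.

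So what does the bleached fraction contain? It represents the interior only if hypochlorite stops at the cell surface. At 6%, it could breach the algal covering and membranes, destroying internal bacterial DNA or releasing it into the discarded washes. The remaining reads might then come mostly from resistant bacteria or reagent background. That would explain why the temperature difference vanishes, leaving 4% in both groups. Close agreement among flasks doesn't reassure me, because a chemical artifact would repeat well too.

I also can't equate the fall from 35% to 18% with a population decline, since other bacteria could have increased. Steady Marinobacter and Labrenzia shares argue against general overgrowth by those two, but they don't give me chlamydiae per algal cell.

My reading is that the responding population is cell-associated and probably intracellular, with the bleach treatment hiding it. I am fairly confident that it lives inside a eukaryote and somewhat less sure that the host is Cladocopium. These data would not justify concluding that warming mainly affects surface bacteria.

I would aim the follow-up inside the algae, using unbleached cells from both temperatures. I would confirm location by chlamydia-specific FISH with confocal sectioning, and measure load by qPCR per counted algal cell. I expect inclusions within Cladocopium and, more tentatively, a lower load at 29 °C.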